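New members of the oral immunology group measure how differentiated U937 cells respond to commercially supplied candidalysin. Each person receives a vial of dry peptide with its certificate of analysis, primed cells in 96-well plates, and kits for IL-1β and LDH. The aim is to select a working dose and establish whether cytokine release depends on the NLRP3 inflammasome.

1. Check the peptide's mean hydropathy (GRAVY). A strongly positive value warns of poor solubility. In water, candidalysin can remain as 2–10 µm particles that understate activity and may themselves activate NLRP3.

2. **Dissolve the powder directly in neat DMSO at 1 mM.** This matters most, because mixing, heating or adding a little DMSO later will not reliably rescue a water stock. The volume in µL is 1,000,000 × net peptide mass in mg ÷ molecular weight, or 302 µL per mg.

3. Prepare a DMSO series at 100 times the final doses. Dilute each 1:50 in serum-free medium and add 50 µL to wells holding 50 µL. This gives 1% DMSO, so match controls and confirm tolerance.

4. Pilot 0.1–10 µM for three hours, measuring IL-1β and LDH. Choose a dose on the rising curve, probably around 1 µM or below, because cytotoxicity may reduce IL-1β higher up.

5. Inspect working dilutions at 200× beside vehicle and a soluble peptide. Microparticles should be absent, although nanoparticles can remain unseen.

6. Spin 100 µL of stock at 100 × g for five minutes. Remove the upper 80 µL and restore the remainder to 100 µL with the same solvent. Assay equal volumes of both fractions and unspun stock. Activity that shifts into the lower fraction is associated with particles.

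7. Pretreat cells with 2 µM MCC950 for one hour, using nigericin as a positive control. Dependence seen only with particulate preparations suggests an artefact. Phagocytosis and cathepsin B inhibitors can suppress responses to either preparation, so they cannot settle this.

8. Immunoblot for 17-kDa IL-1β to confirm maturation.

The supporting evidence is narrow and other groups' results are mixed, so compare water and DMSO stocks in your cells. None of this excludes NLRP3 activation by naturally secreted candidalysin during infection.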